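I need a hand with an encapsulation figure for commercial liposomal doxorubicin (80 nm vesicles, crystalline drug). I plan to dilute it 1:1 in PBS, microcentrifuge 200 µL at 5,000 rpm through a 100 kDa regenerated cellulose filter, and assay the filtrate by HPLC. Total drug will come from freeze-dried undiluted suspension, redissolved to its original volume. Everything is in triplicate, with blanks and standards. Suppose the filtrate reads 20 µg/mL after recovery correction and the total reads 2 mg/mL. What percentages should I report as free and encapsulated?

The two readings refer to different dilutions. The filtrate comes from suspension mixed with an equal volume of PBS, whereas the total comes from undiluted material restored to its original volume. That factor does not cancel. Provided the recovery correction covers only filter and assay losses, 20 µg/mL in the filtrate corresponds to 40 µg/mL in the original product. Dividing directly by 2,000 µg/mL would give 1% and halve the free fraction.

The free sample also undergoes dilution and centrifugation, which could release drug. To account for half the signal, these steps would need to release about 1% of the payload. That is unlikely during prompt handling at or below room temperature, because the doxorubicin is held as a precipitate behind a rigid bilayer, PBS is approximately isotonic, and the spin is gentle. Vesicles of 80 nm are far too large for a 100 kDa membrane, while free drug passes through, and adsorption is already covered by the recovery correction. The vesicles occupy a little of the diluted volume, but allowing for that would only move the result from 2.0% to roughly 1.9%.

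The total sample differs in having been freeze-dried. This can damage vesicles, but that is harmless when all the drug is to be measured, and doxorubicin is not volatile. Incomplete dissolution would lower the total, yet 2 mg/mL matches the usual label strength, and even a 10% error would shift the free fraction by only about 0.2 percentage points.

The free fraction is therefore (20 × 2)/2,000 × 100, and the figures to report are about 2% free and 98% encapsulated. These correspond to 0.04 mg/mL free and 1.96 mg/mL encapsulated in the original suspension, with the encapsulated value obtained by difference.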